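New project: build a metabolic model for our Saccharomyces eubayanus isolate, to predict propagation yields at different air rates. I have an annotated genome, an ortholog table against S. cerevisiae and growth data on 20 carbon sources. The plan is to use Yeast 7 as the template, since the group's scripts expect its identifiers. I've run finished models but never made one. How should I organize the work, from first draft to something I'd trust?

I'd derive the draft from Yeast 7, keeping its identifiers, and spend most of the effort on energetics and oxygen, which will determine your yields. Script every edit in COBRApy or RAVEN under version control.

- First reproduce aerobic and anaerobic growth with the template. Anaerobic simulations need sterols and unsaturated fatty acids, and may need heme removed from biomass.
- Set the bounds of r_1117 to (0, 0), keeping the genuine aspartate-glutamate exchanger, and recheck both conditions. This unsupported mitochondrial aspartate transport reaction allows a loop that inflates growth at high glucose-to-oxygen ratios, and an AGC1 ortholog would carry it into your draft.
- Translate the gene rules using your orthologs. Search the genome before deleting reactions without an ortholog, since annotation gaps are common, and check Yeast8 and later releases for corrections.
- Curate sugar transport and hydrolysis, especially for maltose, maltotriose and melibiose. Orthology predicts transporter specificity poorly.
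- Gap-fill minimally against about 15 carbon sources, reserving five for testing. Run MEMOTE and confirm that no ATP can be made without substrate.
- Measure biomass protein and carbohydrate, then fit maintenance, ideally using three or four sugar-limited chemostat rates at your propagation temperature.
- Validate on separate propagations at three or more air rates, measuring biomass, sugar, ethanol and off-gas. Yields within about 10% would earn my trust. If predictions run high only at low aeration with both uptakes constrained, trace loops in a flux-minimized solution (parsimonious FBA) before adjusting maintenance.

The model needs oxygen uptake rather than airflow, so measure kLa or use off-gas data from your vessel. Plain flux balance analysis also misses aerobic ethanol formation at high sugar. For batch propagation, use dynamic simulations with measured sugar uptake and a cap on respiration, moving to enzyme constraints only if that fails.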